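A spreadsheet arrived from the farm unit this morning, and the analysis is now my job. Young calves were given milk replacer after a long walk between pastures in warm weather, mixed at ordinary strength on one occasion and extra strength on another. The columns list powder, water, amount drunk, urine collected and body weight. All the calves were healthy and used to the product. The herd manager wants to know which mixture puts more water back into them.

These numbers come from catching urine and treating everything else as kept. Yet concentrated replacer may outrun absorption, perhaps more so after exertion, and the extra water in dung could erase or reverse a urine advantage. I have little direct evidence for walked calves, so I can't guess a correction.

I'll report the present figures as upper bounds and request a repeat with all dung weighed and samples dried for both mixtures. For each calf, I'll compare water drunk minus urine, dung water and evaporative losses.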